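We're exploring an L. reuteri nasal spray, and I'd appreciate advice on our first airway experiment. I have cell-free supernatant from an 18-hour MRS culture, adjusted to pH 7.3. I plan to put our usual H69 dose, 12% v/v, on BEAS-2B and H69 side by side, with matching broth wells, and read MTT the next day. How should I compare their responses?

Lower the dose first. Expect MRS alone to halve the BEAS-2B signal near 3%, about a tenth of the concentration H69 requires. At 12%, broth injury will probably overwhelm any bacterial effect, and matching wells cannot recover it.

Those estimates have limited support, so give both lines pH-matched broth and supernatant at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Subtract blanks and find where broth preserves about 90% of the untreated signal in both, possibly below 1%. Compare the lines only there, dividing each supernatant signal by its broth counterpart.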